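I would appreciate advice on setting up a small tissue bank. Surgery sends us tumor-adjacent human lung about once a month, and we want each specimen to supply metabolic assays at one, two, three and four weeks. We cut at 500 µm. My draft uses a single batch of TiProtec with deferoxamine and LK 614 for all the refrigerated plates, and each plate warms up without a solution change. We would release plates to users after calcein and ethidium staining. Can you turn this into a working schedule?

Your three- and four-week withdrawals stand out, because those plates will have a long cold exposure to iron chelators and then warm up in them. Under those conditions, deferoxamine and LK 614 can cut metabolic activity roughly twofold at three weeks and fivefold at four, relative to solution without them. Your early plates would give no warning, since the formulations perform similarly through day 14. Neither would your release stain, which can score metabolically weak cells as alive.

Make the late plates without either chelator, and release all plates on a functional reading.

1. On arrival, slice the tissue and let it recover overnight in culture medium.
2. The next morning, distribute 4 mm punches from each slice randomly across dates and formulations. Obtain that donor's baseline from triplicates incubated for two hours with Alamar Blue in warm, phenol-red-free DMEM/F-12, alongside reagent blanks.
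3. Prepare chelator-free TiProtec for weeks three and four. For weeks one and two, you may add fresh 100 µM deferoxamine and 20 µM LK 614.
4. Refrigerate punches at 4 °C in 500 µL containing 1% penicillin/streptomycin, and leave the solution unchanged.
5. At each withdrawal, incubate the plate as it is for three hours at 37 °C, then assay triplicates under the baseline conditions.
6. Give users the percentage retained, calculated as 100 × (stored signal − blank) / (baseline signal − blank).

Support for this choice is still limited, so carry both formulations to the late dates for your first donors and compare them within each donor. If someone needs chelators throughout, add a group rewarmed without them, bearing in mind that this rescue is untested.

Book the most important work into the first two weeks. Even chelator-free tissue keeps only around half its activity at four weeks, and fibrotic responsiveness beyond two weeks is unknown.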